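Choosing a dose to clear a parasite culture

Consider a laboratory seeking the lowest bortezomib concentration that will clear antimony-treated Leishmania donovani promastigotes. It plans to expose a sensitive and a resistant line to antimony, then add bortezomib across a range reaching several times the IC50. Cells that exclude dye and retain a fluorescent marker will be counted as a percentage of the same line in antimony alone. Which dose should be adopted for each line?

The dose that empties the viable gate need not clear the flask. At two to five times the IC50, a resistant line can appear almost entirely dead and still grow back dependably. An arrested sensitive line can retain near-control staining while most of its cultures stay dormant or dead-looking in growth terms for three weeks. A good bet is that the denominators are partly to blame, since only the resistant control resumes multiplying.

Test each dose by washing independent cultures, along with antimony-only controls, at 1800 × g for 10 minutes. Record absolute viable counts, resuspend in drug-free medium at 26 °C and search weekly for motile cells. Tabulate the fraction of cultures that have regrown by day 21.

Keep the remainder for six to eight weeks. One might suspect that the sensitive cells can no longer divide, but they could just be late, and antimony alone can delay recovery for five weeks. For each line, adopt the lowest dose with no regrowth by the stated final day, provided its controls recover. If no dose qualifies, adopt none.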